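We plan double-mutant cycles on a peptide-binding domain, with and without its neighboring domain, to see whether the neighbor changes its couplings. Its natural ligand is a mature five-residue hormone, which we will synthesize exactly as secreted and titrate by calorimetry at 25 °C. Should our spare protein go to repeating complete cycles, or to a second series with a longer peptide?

**Best answer:** A very small ligand raises the question of whether it represents something bigger. Couplings characterize the complex as a whole, so results from an excerpt may not carry over to the original. Indeed, apparent effects of neighboring domains can fade when a labeled minimal peptide is given its native flanking residues, with little change in affinity.

Your five residues, however, are the entire molecule that the domain normally binds, and calorimetry adds no label. There is nothing to restore, and an extension would answer a question about a different ligand. Repeat complete cycles on both constructs, and judge the differences between them against the propagated errors.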